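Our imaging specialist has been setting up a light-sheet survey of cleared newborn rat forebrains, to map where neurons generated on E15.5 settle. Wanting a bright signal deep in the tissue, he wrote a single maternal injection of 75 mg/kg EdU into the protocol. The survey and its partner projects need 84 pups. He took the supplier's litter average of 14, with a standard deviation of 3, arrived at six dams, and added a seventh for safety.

The seventh dam covers natural variation only. The yield assured at roughly 95% is n × m − 1.645 × s × √n, for n dams with mean litter size m and standard deviation s. Seven give about 85 pups, provided the mean really stays at 14.

At 75 mg/kg, it may well fall. EdU has delayed toxicity, and a single maternal dose beyond about 25 mg/kg can reduce live births. The size of the loss is poorly known, but if it were half, he would need about twice as many mothers.

The better remedy is to inject 25 mg/kg, at which seven dams is a reasonable plan. Brightness should come from detection. Neurons are readily visible in sections even at 10 mg/kg, so if a cleared brain has a dim center, he should stain sections from a littermate and work on reagent penetration.

He should bring in two dams first and compare their litters with untreated figures. If births are low and labeling is ample, he should reduce the dose toward 10 mg/kg.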